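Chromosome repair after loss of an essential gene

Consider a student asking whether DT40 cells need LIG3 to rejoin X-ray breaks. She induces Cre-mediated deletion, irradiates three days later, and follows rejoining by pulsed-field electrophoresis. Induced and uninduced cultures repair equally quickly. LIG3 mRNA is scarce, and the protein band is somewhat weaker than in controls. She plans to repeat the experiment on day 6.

Day 3 was probably the right time already. In this system, a visible band can accompany almost complete loss of ligation, while a day 6 experiment would come about two days into apoptosis. Not every laboratory finds the same pattern, so she should verify it with daily activity and apoptosis measurements.

Unfractionated whole-cell extract is sufficient, because its plasmid joining depends mostly on LIG3. She should incubate extract with 50 ng of cohesive-ended linear plasmid, ATP, and magnesium at 25°C for an hour, then deproteinize and quantify the proportion joined on a gel. Depletion is convincing if 0.5 µg of control extract joins DNA while both 0.5 and 5 µg of induced extract fail. Adding about 5 ng of purified LIG3 should restore joining, which argues against an inhibitor or a spoiled preparation.

If day 3 passes these tests with little apoptosis, her repair curves are informative. LIG4 handles most chromosomal breaks, and LIG1 supports the alternative route. Null cells rescued by another mitochondrially targeted ligase can then test whether undetectable LIG3 contributed.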